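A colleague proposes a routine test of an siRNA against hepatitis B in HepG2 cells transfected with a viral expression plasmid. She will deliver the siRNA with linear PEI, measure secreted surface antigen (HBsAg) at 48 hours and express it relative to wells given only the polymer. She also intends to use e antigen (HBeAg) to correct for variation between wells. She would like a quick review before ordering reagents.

Taken at face value, her percentage could count an effect of the complex as silencing. In HepAD38 cells, branched PEI with unmodified, non-targeting DNA of 30–40 nucleotides cuts HBsAg by about half, although the separate components and PEI with a plasmid do nothing to it. PEI complexes lower HBsAg in plasmid-transfected HepG2 cells as well, and there HBeAg also falls. Extension to linear PEI or siRNA is not established, but she should not presume them exempt.

She should run polymer alone beside polymer with a non-targeting siRNA of identical length, strandedness, chemistry, dose and carrier ratio, and compare HBsAg at 48 hours. She can then try that complex as her baseline.

Is this sure to work? She can rely on a drop in the control to reveal a sequence-independent component. Using that control to recover the true knockdown is only worth a try. The firm remedy, X-tremeGENE 9 or One-step DNA Transfecter, applies to unmodified single-stranded DNA in HepAD38 cells.

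I recommend proceeding with the matched siRNA added and the HBeAg correction removed.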